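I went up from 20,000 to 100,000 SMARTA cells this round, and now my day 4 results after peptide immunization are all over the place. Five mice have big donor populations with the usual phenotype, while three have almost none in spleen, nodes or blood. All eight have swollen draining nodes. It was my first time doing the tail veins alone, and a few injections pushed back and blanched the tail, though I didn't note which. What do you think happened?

Those three mice most likely never got most of their cells. Resistance and blanching mean the fluid went into the tail tissue instead of the vein, and a few bad injections fits three nearly empty mice. Swollen nodes show that the immunization went in, but adjuvant and host cells produce that swelling without any donors. Going up to 100,000 cells shouldn't cause an all-or-nothing split, and five mice show that the cells were fine.

The other cause worth considering is settling or clumping in the tube or syringe, although that usually gives graded numbers that follow injection order. Check that order if you can reconstruct it, and look for bruising if you still have the tails. Rejection is unlikely to be so complete by day 4.

Next time, warm the mice for five to ten minutes until the veins stand out. Filter the cells, remix before loading each syringe, and give 100 to 200 µL through a 27 to 30 gauge needle, bevel up and almost parallel to a lateral vein. Start well down the tail. The plunger should move easily and the vein should clear along its length. If it resists or raises a white patch, stop and retry nearer the base or on the other side. Prepare a few spare doses, and record each injection as clean, partial or missed.

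A supervised practice session with PBS is the best preparation, and I'd add two extra recipients until you're consistent. An early bleed won't reliably confirm the transfer, because only around a tenth of the cells engraft. If tail veins stay unreliable, retro-orbital injection under anesthesia is a good fallback, provided you're trained and your protocol allows it.

For this round, the five are usable for phenotype, but be cautious with absolute numbers because some may have had partial doses. Report the three as suspected failed transfers, and set your exclusion rule before the next run.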